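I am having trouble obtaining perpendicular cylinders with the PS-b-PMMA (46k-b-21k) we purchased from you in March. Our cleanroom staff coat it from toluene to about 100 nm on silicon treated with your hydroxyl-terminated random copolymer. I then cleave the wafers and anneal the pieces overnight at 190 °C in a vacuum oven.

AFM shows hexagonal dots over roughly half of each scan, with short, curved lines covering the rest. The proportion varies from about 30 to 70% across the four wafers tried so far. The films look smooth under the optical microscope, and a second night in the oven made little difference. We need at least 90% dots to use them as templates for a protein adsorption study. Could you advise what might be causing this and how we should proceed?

The likeliest cause is that 100 nm is too thick for annealing at 190 °C. The lines are cylinders lying flat, because the free surface slightly favours PS at that temperature. I would proceed in this order:

1. Anneal spare pieces at 230 °C for one hour under vacuum or nitrogen, where the blocks' surface energies are closer. Try 220 and 240 °C too. Check the temperature at the sample, since vacuum ovens often run cool there, and cool before admitting air.
2. Request a 35 to 40 nm film, starting from about 1 wt% at 3000 rpm. Measure your four existing wafers too, since small thickness differences could explain their spread.
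3. If thin films also show lines, check the brush. It should be roughly 4 to 6 nm thick after grafting and rinsing in toluene. If it is much thinner, regraft on freshly cleaned oxide. Check its composition as well, since these cylinders generally prefer about 60 to 70 mol% styrene, slightly more than lamellae do.

Annealing both thicknesses together is the quickest test. If only the thin film gives dots, thickness is the limit, while lines in both point to the brush.

Since proteins encounter only the surface, I would use the thinner film unless you need the depth. It is your most reliable route to 90% dots.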